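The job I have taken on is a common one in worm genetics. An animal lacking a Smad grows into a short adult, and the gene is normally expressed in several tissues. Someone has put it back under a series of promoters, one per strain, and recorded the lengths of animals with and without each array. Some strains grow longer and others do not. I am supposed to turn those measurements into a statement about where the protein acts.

Data like these come from letting one promoter stand for one tissue, so each number reflects the driver's timing and strength as well as its location. For the hypodermis, the stand-in is often rol-6 or dpy-7. Either can correct a cuticle defect yet produce no growth when driving a Smad.

I will therefore read the promoter names before trusting any negatives, and then do the following.

1. I will test the hypodermis with elt-3, preferably in a null mutant, using a cassette that rescues under its native promoter.
2. I will compare pharyngeal expression from myo-2 and marg-1 with and without each failed construct from another tissue. Substantial added length would put that tissue back in contention.
3. I will compute 100 × (array-bearing mean / sibling mean − 1) across several synchronized lines, including a measurement after all animals are laying.

The case for elt-3 is limited, its rescue is partial, and other laboratories' findings are mixed. I should confirm it beside a collagen driver with everything else held constant. My statement can then say which tissues can contribute.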